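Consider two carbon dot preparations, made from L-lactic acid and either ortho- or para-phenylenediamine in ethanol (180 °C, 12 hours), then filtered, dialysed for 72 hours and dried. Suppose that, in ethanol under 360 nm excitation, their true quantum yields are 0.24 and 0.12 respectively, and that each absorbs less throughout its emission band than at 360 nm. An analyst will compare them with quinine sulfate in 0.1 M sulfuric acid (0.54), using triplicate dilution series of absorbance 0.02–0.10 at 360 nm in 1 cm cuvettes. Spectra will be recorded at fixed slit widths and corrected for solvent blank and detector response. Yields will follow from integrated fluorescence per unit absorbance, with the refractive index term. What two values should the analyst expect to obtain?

The calculation multiplies 0.54 by the ratio of the sample and standard slopes, then by the squared ratio of refractive indices. That last factor is about 1.04 for ethanol against dilute acid, and it is already included.

The first possible distortion is the inner filter effect. At an absorbance of 0.10, excitation reaching the cuvette centre is reduced by about 11%, compared with about 2% at 0.02. However, quinine is measured over the same absorbance range, so its slope is depressed almost equally and the error cancels. Reabsorption of emission does not cancel, because quinine reabsorbs very little. Yet both preparations absorb less across their emission bands than at 360 nm, which caps this loss at roughly a tenth, with a few percent more likely. That would lower 0.24 by about 0.01 and could not appreciably disturb a twofold difference.

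The handling steps could also do more than intended. Filtration and dialysis can remove fluorescent species, drying can aggregate dots, and residual lactic acid can protonate surface amines. These affect what the material is, but the stated yields already describe the finished preparations in ethanol. Aggregates would bias the measurement if scattering contributed, say, a tenth of the apparent absorbance, and nothing suggests that in these filtered, dilute samples. Ethanol absorbs negligibly at 360 nm, and its background is subtracted. The sulfuric acid keeps quinine in its properly protonated form without introducing quenching halide, and it never contacts the dots. Detector correction accounts for the different emission colours.

The analyst should therefore expect about 0.24 for the ortho preparation and about 0.12 for the para preparation. Reabsorption may leave either a few percent low, which is within the method's usual uncertainty of roughly 10%.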